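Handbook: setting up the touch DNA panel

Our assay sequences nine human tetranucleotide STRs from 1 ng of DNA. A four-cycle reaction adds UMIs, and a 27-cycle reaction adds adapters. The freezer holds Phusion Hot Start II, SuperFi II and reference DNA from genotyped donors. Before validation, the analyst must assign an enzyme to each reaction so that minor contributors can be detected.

1. Hold the adapter enzyme constant, because the barcoding choice can influence even raw stutter more, despite fewer cycles.
2. Barcode identical single-donor references with each candidate, since proofreading and binding domains do not predict slippage.
3. Calculate n−1 reads over assigned reads per locus, before and after consensus (three reads minimum per family). Consensus lowers stutter but leaves the relative gap.
4. Favor Phusion initially, as SuperFi II may stutter about twice as much. Support for this ranking is narrow, so let step 3 decide.
5. Reestablish thresholds whenever the enzyme or lot changes, because either may shift stutter.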